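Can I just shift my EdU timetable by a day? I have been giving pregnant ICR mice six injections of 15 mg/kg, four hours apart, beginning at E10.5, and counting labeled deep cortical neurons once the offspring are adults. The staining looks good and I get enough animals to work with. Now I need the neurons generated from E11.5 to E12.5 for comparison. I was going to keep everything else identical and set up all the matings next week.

What stands out is that you are moving to E11.5 while still needing adult offspring. Tolerance seems to depend on embryonic stage. Your current regimen should bring a little over half the pups to adulthood, but one day later you should expect nearly all to be stillborn or abandoned.

For the new window, use separate ICR dams and inject only four times, six hours apart, still at 15 mg/kg. Try a few pregnancies before committing the rest, and log what happens at delivery and during nursing. Pups do survive this version, though how many is poorly documented. If yours fare badly, go to fewer, more widely separated injections. Cutting the dose while keeping six injections might not help, because the handling itself could be the trouble.

You will still get substantial labeling, roughly fivefold that of one injection, which you can verify in the newborn subplate. For each adult cohort, calculate (EdU-positive NeuN-positive cells)/(all NeuN-positive cells) in the same layer at several front-to-back levels. Remember that inherited label can make the two cohorts overlap.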